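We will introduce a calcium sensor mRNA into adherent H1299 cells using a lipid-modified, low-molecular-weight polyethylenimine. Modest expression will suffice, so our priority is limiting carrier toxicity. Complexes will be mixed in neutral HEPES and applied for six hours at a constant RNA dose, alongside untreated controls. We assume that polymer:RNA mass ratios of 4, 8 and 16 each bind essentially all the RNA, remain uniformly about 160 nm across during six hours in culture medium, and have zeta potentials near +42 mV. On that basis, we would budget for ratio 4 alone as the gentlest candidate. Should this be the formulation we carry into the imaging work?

Where does the extra polymer go as the ratio rises? The RNA dose is fixed, and ratio 4 already binds essentially all of it. Ratios 8 and 16 therefore add two and four times as much polymer for the same cargo. Some may join the particles, and some probably stays free. Either form can disturb membranes, so I expect ratio 4 to be gentlest.

Could the lowest ratio nevertheless put more material on the cells? That can happen when nearly neutral complexes aggregate and settle onto the monolayer. But these are assumed to be strongly positive. More importantly, they stay near 160 nm in the actual medium for the whole exposure. That removes my main reason to expect a reversed toxicity ranking.

Could RNA be lost before uptake? Complete binding leaves little naked RNA for nucleases. Serum proteins may coat the particles, but the stable size argues against gross disruption.

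What happens inside the cell? Spare polymer can help endosomal escape, so ratio 4 may express less than the others. Is it likely to be too little? A mass ratio of 4 still supplies many amines per phosphate, even allowing for the lipid's weight. The lipid groups also help this small polymer interact with membranes. With modest expression sufficient, I see no strong reason to pay for more carrier.

Could the treatment distort the calcium readout? Cationic polymers can make membranes leaky. That risk should grow with dose, and the complexes come off after six hours. It favors the low ratio too, and the untreated cells will help reveal overt damage.

Yes, I would carry ratio 4 into the imaging work as planned. Given your assumptions, I am fairly confident it is the least toxic of the three, and reasonably confident it will express enough.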